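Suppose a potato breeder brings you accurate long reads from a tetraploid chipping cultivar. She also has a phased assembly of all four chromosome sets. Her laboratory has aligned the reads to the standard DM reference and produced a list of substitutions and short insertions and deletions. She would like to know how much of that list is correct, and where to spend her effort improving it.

You may be worrying about dosage, but a larger loss can come from cultivar DNA that DM simply lacks. Its reads get assigned, confidently, to related repeats. Scoring only trusted regions won't save you, because those reads land there too.

So align each haplotype to DM with minimap2 asm20, and define truth wherever all four align one-to-one. Run HaplotypeCaller at ploidy four, with quality-by-depth cutoffs of five for single-base indels and two otherwise. Calculate F1, twice precision times recall over their sum, for detection and then for genotypes. Right alleles with wrong counts mean dosage trouble. Bunches of false SNVs suggest stray reads.

Now test that suspicion. Generate artificial reads from her assembly at tenfold and thirtyfold depth. Keep those originating mostly in one-to-one sequence, call again, and compare with the full set. If strays are guilty, precision recovers and no longer sinks with depth, though you may sacrifice recall.

Would repeat-aware Winnowmap2 help? Expect it to lose to minimap2 here, although they draw in humans. The evidence is slim, and minimap2 built your answer key, so try both.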